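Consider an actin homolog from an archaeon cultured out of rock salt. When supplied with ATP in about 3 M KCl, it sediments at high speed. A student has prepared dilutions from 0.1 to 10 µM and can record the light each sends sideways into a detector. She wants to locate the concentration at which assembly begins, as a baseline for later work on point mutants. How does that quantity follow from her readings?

Protein above the critical concentration Cc polymerizes, so at total concentration C, blank-corrected intensity is I = b + m·max(0, C − Cc), with baseline b.

Locating Cc requires a measurable slope m, which pelleting does not guarantee. Short filaments scatter weakly, and crowding probably raises m by bundling them.

Therefore, pilot 10 µM with and without 17.6% PEG 8000, against ADP controls. If PEG is needed, include it throughout, read after three hours at 37 °C, and fit. Only one protein supports these settings, and crowding can move Cc, so verify by PEG-free pelleting.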